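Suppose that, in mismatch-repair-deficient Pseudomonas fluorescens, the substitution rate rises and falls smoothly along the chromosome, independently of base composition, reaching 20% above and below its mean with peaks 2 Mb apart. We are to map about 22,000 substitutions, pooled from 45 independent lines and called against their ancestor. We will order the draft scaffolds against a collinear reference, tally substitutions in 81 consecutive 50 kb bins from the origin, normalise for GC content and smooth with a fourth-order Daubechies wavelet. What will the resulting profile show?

Let's follow a substitution from its origin to your plot. It first has to survive in its line and then be called. Strongly harmful changes and those in unmappable repeats drop out, but these losses would have to vary by something like 20% over megabase stretches to mimic or cancel your wave. They are more likely to be small and patchy, and dividing by callable sites handles the mapping losses.

Next it needs a coordinate. Substitutions on unplaced scaffolds are left behind, and closing up gaps would shorten the apparent spacing, so keep the reference coordinates. Your 81 bins also cover only 4.05 Mb of a chromosome of roughly 6 Mb. That limits the view to about two cycles without distorting them. If all 22,000 substitutions fall within the bins, you have about 270 per bin, with counting noise of 6%. If only two-thirds do, you have about 180, with noise of 7–8%.

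Could the arbitrary bin width then create or distort the pattern? It would need to approach a sizeable fraction of the period, and you have 40 bins per cycle. Averaging over 50 kb removes only about 0.1% of the amplitude, so halving or doubling the bins would give the same curve. GC normalisation leaves the wave too, since it is independent of composition. Finally, wavelet smoothing over four to eight bins cuts the noise to roughly 3% while retaining a 2 Mb oscillation. Only smoothing near the megabase scale would flatten it.

Your profile should therefore show the real wave clearly, with about two cycles, peaks roughly 2 Mb apart, and crests and troughs close to 20% above and below the mean. Expect small residual wiggles and less reliable values at the two ends, and describe the result as applying to the 4.05 Mb you binned.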